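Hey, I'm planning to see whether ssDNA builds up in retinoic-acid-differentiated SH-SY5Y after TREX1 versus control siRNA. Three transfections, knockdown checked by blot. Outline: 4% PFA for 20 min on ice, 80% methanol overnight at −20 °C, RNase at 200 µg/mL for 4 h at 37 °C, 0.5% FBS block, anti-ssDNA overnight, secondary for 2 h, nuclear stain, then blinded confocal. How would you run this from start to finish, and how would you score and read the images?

Let's follow a piece of cytoplasmic ssDNA. With TREX1 present it is soon chewed up, but as the enzyme declines it lingers. Cold PFA then starts crosslinking the proteins around it, and methanol precipitates them, opens the membranes and largely ends nuclease activity. Tiny free fragments may wash away, but longer or protein-bound pieces should stay.

Next it spends four hours warm in RNase. Contaminating DNase could destroy it here, but DNase-free enzyme in buffer without magnesium makes that unlikely.

Now the antibody arrives. Could it bind something else? RNA has been extensively digested, and genomic DNA has met no strong heat or acid to melt it. Some protein or mitochondrial background may remain with our light block, but it would have to rise specifically with knockdown to fake the result. We expect it mostly to add to both groups, and we can check by digesting sister coverslips with S1 nuclease, alongside buffer alone. Since S1 also cuts RNA, we do this after RNase.

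So we can run it as outlined. We differentiate on coated coverslips for about a week, transfect, and fix roughly 72 hours later, blotting parallel wells. We go through PFA, methanol, gentle PBS rehydration, RNase, block, primary at 4 °C, secondary and nuclear stain, including the S1 and secondary-only coverslips. We choose fields by the nuclear channel and collect z-stacks at fixed settings. Using one threshold, we count extranuclear puncta and their summed intensity per cell, tallying cells with condensed or fragmented nuclei separately, then compare the three paired transfection means. More S1-sensitive puncta with confirmed knockdown, the likeliest outcome, means that cytoplasmic ssDNA has accumulated, though it doesn't identify the source. No change means no detectable buildup at that depth and duration of knockdown.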